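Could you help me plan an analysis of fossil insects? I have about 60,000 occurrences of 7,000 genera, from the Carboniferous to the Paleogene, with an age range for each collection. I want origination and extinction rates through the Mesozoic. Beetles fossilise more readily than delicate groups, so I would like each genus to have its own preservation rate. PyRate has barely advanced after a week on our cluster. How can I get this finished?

Switch to Gibbs sampling of origination and extinction times, but leave out Gamma preservation heterogeneity (-mG). Together they can produce false convergence on large datasets: every trace looks settled, yet replicates give very different preservation rates. Without -mG, expect almost the same estimates as from the default Metropolis-Hastings sampler.

1. Keep your older and younger records to limit edge effects. Make ten age-randomised replicates, drawing one age per collection.
2. Select the preservation model with -PPmodeltest, put any shifts at stage boundaries, and set -pP 1.5 0.
3. Run 10 million iterations with 10% burn-in, extending until all effective sample sizes exceed 200.
4. Overlay the replicates' preservation rates bin by bin before pooling. Large gaps suggest nonconvergence, however good each run looks.
5. Confirm that both samplers agree on a manageable subset.
6. Gibbs sampling blurs diversification rates, so export mean times with -ginput to LiteRate. Start at 200 million iterations, check convergence, and pool after burn-in.

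Report that preservation differences among genera were ignored. To explore your concern about beetles, try -mG with Metropolis-Hastings on smaller subsets.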